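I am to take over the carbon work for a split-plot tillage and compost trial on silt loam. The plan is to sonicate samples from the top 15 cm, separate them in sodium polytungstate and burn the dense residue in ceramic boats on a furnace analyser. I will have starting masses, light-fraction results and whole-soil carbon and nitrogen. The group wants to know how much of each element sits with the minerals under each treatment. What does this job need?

My instinct is to rinse the salt out, but three water washes take about a tenth of a topsoil's total organic carbon with them. The loss runs from almost nothing to a fifth depending on the soil, so identical handling doesn't guarantee a fair comparison.

The salt will have to stay. I need the reagent powder assayed for carbon and nitrogen, and the operator's word that the furnace tolerates it. Then I'll draw off the liquid and dry, weigh and homogenise the heavy fraction as it is.

Will dilution matter? The pool is concentration times fraction mass, divided by starting dry soil mass. If both concentration and fraction mass include the salt, it cancels. I'll compare the summed pools with whole soil, expecting slightly incomplete recovery.

Nitrogen needs its own recovery check. Some polytungstate contains enough to push recovery well above 100%. If ours has any, I'll try a low-nitrogen grade, although even a nitrogen-free reagent doesn't guarantee good recovery.

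I'm going with unwashed fractions for carbon, and holding back the nitrogen figures until they are checked.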